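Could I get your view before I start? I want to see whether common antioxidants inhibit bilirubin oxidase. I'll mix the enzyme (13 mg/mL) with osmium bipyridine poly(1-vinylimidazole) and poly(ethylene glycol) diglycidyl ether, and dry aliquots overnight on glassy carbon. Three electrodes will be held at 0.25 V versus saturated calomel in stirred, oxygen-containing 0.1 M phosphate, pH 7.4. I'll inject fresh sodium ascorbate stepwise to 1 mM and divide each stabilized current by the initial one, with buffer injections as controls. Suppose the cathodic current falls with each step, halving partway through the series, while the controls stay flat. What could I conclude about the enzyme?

Let's follow an osmium centre in the film. Before any injection, it collects an electron from the carbon, passes it towards bilirubin oxidase and returns as Os(III) for another. The enzyme delivers those electrons to oxygen, and we record the traffic as cathodic current. At 0.25 V we are near the polymer's redox potential, so plenty of Os(III) is available.

Now we inject ascorbate. Within seconds it enters the hydrogel and meets Os(III), which oxidizes it readily. The resulting Os(II) can pass its electron to the enzyme, replacing one the electrode would have supplied, or to the electrode, producing anodic current. Ascorbate can also be oxidized on exposed carbon. Each route lowers our net cathodic reading. While we wait for a plateau, stirring keeps bringing fresh ascorbate, so the offset persists and grows with each step.

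What does the enzyme experience meanwhile? It still receives electrons, possibly some directly from ascorbate, and still reduces oxygen. It may be turning over as fast as ever when our current has halved.

Is this effect large enough? With stirring, 1 mM ascorbate can deliver very roughly 0.5 to 1 mA/cm², comparable to the whole oxygen current of such a film. A few hundred micromolar could therefore explain the halving. Buffer injections carry no electron donor, so they would stay flat regardless.

We could conclude that ascorbate interferes with the electrode, most likely through its own oxidation, but not that it inhibits the enzyme, and the halfway point is not an IC50. We should repeat the titration on polymer films without active enzyme, and on complete films under nitrogen, expecting anodic steps comparable to the lost current. Prompt recovery in fresh buffer would exclude lasting damage. To test reversible inhibition, we should measure oxygen consumption directly, allowing for ascorbate's own oxidation.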